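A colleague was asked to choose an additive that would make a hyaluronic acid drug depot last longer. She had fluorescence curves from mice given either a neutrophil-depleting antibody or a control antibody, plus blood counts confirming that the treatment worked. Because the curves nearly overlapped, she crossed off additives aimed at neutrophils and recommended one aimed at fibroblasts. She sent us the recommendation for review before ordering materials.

A gel can degrade at nearly full speed after most neutrophils are removed, yet barely degrade when phagocytes cannot make oxidants. A small, continually replenished population may be all it takes. Her curves therefore cannot eliminate neutrophils, and she may have discarded the best target. The order should wait for the following work.

First, she should divide each depot's fluorescence by its early baseline and record the time to 50% signal, along with any initial plateau.

Second, she should count cells in explants early and near the control half-life, including intracellular Ly6G staining. The depleted count divided by the control count gives the residual fraction. Even a small fraction may suffice, and any other lineage she targets needs the same local check.

Third, and most important for the purchase, she should compare depots in gp91phox-deficient mice with those in controls matched for sex and background. This disables the oxidative burst in every phagocyte that arrives. Persistence long after control depots disappear would identify oxidant production as the process to target.

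Fourth, she should follow depots after irradiation and stem cell transplantation, sampling during the plateau and at the onset of loss. Breakdown that begins with neutrophil arrival, together with persistence in the deficient mice, would support a key role for functional neutrophils.

Fifth, she should implant oxidized alginate in irradiated and healthy hosts. It degrades by hydrolysis, so equal loss would argue against irradiation simply slowing the clearance of everything.

If these tests agree, additives that limit neutrophil oxidants belong on her shortlist. Macrophages would remain possible contributors, since only neutrophil-restricted deletion or rescue with normal neutrophils could establish specificity. The evidence behind this approach is narrow, and if her formulation degrades mainly through enzymes or hydrolysis, she will need different functional tests.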